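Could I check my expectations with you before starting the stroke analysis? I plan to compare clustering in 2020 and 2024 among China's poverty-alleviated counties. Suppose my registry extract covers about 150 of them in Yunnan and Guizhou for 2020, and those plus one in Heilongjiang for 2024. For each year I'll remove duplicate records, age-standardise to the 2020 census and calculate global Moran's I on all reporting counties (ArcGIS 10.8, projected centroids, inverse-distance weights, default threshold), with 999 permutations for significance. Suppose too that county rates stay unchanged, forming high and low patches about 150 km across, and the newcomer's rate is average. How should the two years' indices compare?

With unchanged rates and one average newcomer, the mean and variance barely move, so any difference must come from the weights. ArcGIS's default threshold is the shortest distance that gives every county a neighbour. In 2020, that might be roughly 100 km, so many neighbouring pairs fall within the same patch. In 2024, it must stretch from Heilongjiang to Guizhou, well over 2,000 km, making every southwestern county a neighbour of every other.

Would inverse-distance weighting rescue this? Distant counties count for less individually, but there are many more of them. At a rough estimate, the original neighbours would keep only a fifth of the total weight, with the rest going to pairs whose rates are largely unrelated. Permutations use those same weights, so they cannot correct the dilution.

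You should compare the shared counties using one explicit threshold, which here would give identical indices. As planned, expect a clearly positive Moran's I in 2020 and a much smaller one in 2024, with no real change in clustering.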